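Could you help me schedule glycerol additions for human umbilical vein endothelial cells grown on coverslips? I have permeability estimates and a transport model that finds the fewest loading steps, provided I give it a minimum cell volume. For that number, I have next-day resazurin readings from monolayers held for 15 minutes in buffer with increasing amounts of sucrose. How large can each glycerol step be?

First, repeat your sucrose series alongside NaCl at matching, measured osmolalities. Every step size depends on your minimum volume, and sugar may not isolate volume injury: sucrose can harm attached endothelium more than salt at equal nominal osmolality. Your present data could therefore demand needless steps.

Pick an osmolality below where either yield curve drops appreciably. Divide isotonic osmolality by it, give your model that minimum osmotically active volume fraction, and test the resulting schedule. Laboratories disagree about the solute gap, so check its size and direction on your coverslips.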